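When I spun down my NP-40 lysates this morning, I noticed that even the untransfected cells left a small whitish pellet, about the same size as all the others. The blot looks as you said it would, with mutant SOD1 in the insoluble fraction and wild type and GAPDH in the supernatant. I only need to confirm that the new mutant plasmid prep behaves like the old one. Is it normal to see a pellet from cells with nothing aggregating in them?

Yes, that's completely normal. NP-40 leaves nuclear material and much of the cytoskeleton undissolved, so all cells give a small whitish pellet. Aggregated SOD1 adds too little material to see, and similar pellet sizes simply suggest that you harvested similar numbers of cells.

The blot is the readout that counts. Soluble GAPDH and wild type show that lysis worked, and the mutant is in the insoluble fraction where it belongs. If that's the pattern your old prep gave, you have your confirmation and can go ahead with the new one.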